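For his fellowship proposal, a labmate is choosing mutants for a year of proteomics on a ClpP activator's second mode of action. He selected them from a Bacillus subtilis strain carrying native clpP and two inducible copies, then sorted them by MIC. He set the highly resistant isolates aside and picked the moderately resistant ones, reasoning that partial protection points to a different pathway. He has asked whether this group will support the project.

Moderate resistance cannot justify that project yet. A single clpP copy making assembly-defective subunits can lock good subunits into useless complexes, and protection depends on how much that copy contributes. Drug exposure can make native expression dwarf the rest, so his chosen isolates may simply have mutations in a weak added copy.

He should compare ClpP levels in the parent and engineered strains under all four combinations of drug and inducer, then sequence each locus, promoter included, in both resistance groups. Only isolates intact at every locus merit further work, and there may be none.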